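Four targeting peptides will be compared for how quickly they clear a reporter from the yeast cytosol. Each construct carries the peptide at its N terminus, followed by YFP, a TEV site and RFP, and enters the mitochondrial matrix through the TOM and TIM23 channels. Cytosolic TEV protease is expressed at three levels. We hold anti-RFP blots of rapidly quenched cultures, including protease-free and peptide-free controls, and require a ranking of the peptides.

The primary measure will be the fraction of reporter left uncut on the blot. This measure requires cleavage to stop once the reporter is imported. It can fail in peroxisomes, which accept folded proteins with their partners and probably admit protease bound to its substrate. There, the fraction imported must be estimated from fluorophore location and compartment volume.

These constructs pass through TOM and TIM23 as unfolded chains. A bound protease would be shed during entry and has no presequence of its own, so imported reporter is protected and densitometry is appropriate.

We will subtract background from unsaturated bands and calculate uncut/(uncut + free RFP) for each lane, counting reporter that has lost only its presequence as uncut. The protease-free control should lack the TEV product, and the peptide-free control should be almost completely cleaved.

Peptides will be compared at one matched protease level that leaves both bands measurable. We will report the mean and spread across independent cultures, with a larger uncut fraction indicating faster import.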